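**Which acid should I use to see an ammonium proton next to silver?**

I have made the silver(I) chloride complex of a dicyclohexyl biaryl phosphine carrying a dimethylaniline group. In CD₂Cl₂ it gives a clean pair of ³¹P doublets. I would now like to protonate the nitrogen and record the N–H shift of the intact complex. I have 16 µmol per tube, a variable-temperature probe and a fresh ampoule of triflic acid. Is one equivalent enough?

**Best answer**

One equivalent is right, but use HCl. Silver is labile, and triflic acid can strip it even in the cold, giving solid AgCl and a phosphonium salt. HBF₄ is untested but probably does likewise. The extra chloride from HCl appears to bind silver and keep it on phosphorus, in a soluble ammonium dichloroargentate zwitterion.

Record reference spectra at −70 °C. Add 4.0 µL of 4 M HCl in dioxane in a dry ice bath, transfer the tube cold and reacquire. If the new ³¹P signal is shapeless, warm to −60 °C and then −50 °C to resolve a broad doublet. Higher temperatures risk decomposition.

Look for an N–H near 10 ppm, confirmed by ¹H–¹⁵N HSQC, and Ag–P coupling about a quarter smaller than before. Keep proton decoupling on, because phosphonium P–H coupling is almost the same size but collapses to a singlet.

This advice rests on one ligand and a computed assignment, so check your own temperature window. A downfield N–H will not by itself prove hydrogen bonding to silver.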